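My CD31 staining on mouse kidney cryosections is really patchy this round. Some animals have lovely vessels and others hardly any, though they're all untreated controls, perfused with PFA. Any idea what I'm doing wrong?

I'd suspect uneven fixation between animals. Perfusion varies from mouse to mouse, and common mouse CD31 antibodies, especially MEC13.3, lose signal with heavier PFA fixation. Check whether the weak kidneys also sat longer in postfix.

The quickest test is to stain a good and a bad kidney on the same slide, with and without antigen retrieval. Try 10 mM citrate at pH 6 for 10 to 20 minutes at about 90°C, and a separate slide with 5 minutes of proteinase K at 5 to 10 µg/ml, since clones differ. Dry the sections well onto charged slides so they stay attached.

If retrieval rescues the bad kidney, apply it to the whole cohort. If both look good without it, the original slides probably dried or were unevenly covered, so use more antibody solution and a humid chamber. If the bad kidney has retained red cells and collapsed proximal tubules, it perfused poorly and may instead be underfixed. Glomeruli make a handy internal control, as they should always be positive.

For the existing blocks, goat polyclonal anti-CD31 or anti-endomucin usually tolerates PFA better, though endomucin largely misses arteries. For future animals, flush with PBS until the kidneys blanch before switching to PFA, then halve them and postfix for a consistent 2 to 4 hours at 4°C before sucrose.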